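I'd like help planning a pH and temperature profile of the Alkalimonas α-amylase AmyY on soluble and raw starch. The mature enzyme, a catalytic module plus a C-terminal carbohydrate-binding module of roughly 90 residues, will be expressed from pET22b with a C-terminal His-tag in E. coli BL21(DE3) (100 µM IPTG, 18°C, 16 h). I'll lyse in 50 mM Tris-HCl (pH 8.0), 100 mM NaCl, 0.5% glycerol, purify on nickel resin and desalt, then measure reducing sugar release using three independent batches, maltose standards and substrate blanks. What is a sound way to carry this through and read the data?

My first thought is whether I'd be assaying the whole enzyme, since linkers can be clipped. However, losing the C-terminal module also removes the His-tag, so nickel resin selects against that fragment. Substantial clipping after purification is unlikely, and a roughly 10 kDa loss would show on SDS-PAGE.

Next I ask what my comparisons fail to cancel. Buffers can alter reducing-sugar colour and bind calcium, and their pH drifts with temperature. Tris moves roughly 0.03 units per degree, enough to shift an optimum, but this is easily handled during setup.

Raw starch also starts gelatinising at roughly 55–65°C, depending on its source, and swells in strong alkali. Blanks subtract background sugar but not increased digestibility, so this matters at those extremes.

I'd go ahead, using overlapping buffers adjusted at assay temperature, constant salt and calcium, and maltose standards in each buffer. I'd measure initial rates, keep granules suspended, then quench and spin them out before colour development. I'd profile pH first, then temperature, testing stability separately by preincubation and residual activity. I'd report maltose equivalents per minute per milligram as full-length AmyY activity, treating optima as specific to the assay duration and labelling points where granules swell as partly gelatinised starch.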